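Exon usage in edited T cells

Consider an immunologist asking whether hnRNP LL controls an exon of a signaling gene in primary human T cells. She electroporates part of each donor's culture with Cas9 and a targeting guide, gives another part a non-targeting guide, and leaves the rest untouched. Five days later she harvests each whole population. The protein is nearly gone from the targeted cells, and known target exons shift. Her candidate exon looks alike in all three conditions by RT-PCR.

Compute the candidate's inclusion as included/(included + skipped), and estimate the difference between targeted and control cells within each donor. A null can mislead when the reference is a selected clone that retains only a fraction of the starting population's protein. Here no clones were isolated, and the untouched starting cells are themselves in the comparison, so the normal dose is represented. The ordinary reading therefore holds. If the confidence interval excludes a meaningful shift, conclude that hnRNP LL has little influence on this exon in these cells over this period.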